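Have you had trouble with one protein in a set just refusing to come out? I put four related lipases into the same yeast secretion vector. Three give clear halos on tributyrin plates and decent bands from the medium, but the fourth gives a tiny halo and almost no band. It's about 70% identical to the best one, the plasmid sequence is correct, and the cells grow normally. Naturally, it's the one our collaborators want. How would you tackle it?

My best bet is that the fourth lipase folds poorly and is retained or degraded in the ER. That's common even among close relatives, and 70% identity leaves plenty of room for it.

First, blot cells and medium from equal culture amounts alongside your best lipase, adding a tag if needed. Plenty inside the cells suggests a folding or export problem. Fragments in the medium suggest proteolysis. Little anywhere means rapid degradation or poor expression, which RT-qPCR will help separate. Assay washed cells with p-nitrophenyl butyrate too, since lipases can stick to the wall.

Meanwhile, try growing at 20 °C in medium buffered to pH 6 with 1% casamino acids, which helps both folding and proteolysis. For retention, try a weaker promoter, coexpress PDI1 if it has disulfides, and compare its native signal with the alpha-factor leader, the Ost1 signal alone and Ost1/alpha-pro. The pro region can help or hurt depending on protein and host, so test them side by side. For clipping, use a pep4 yps1 strain. For low transcript, recode the gene.

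Before rebuilding, align all four and look for a leftover native signal peptide, a missing propeptide, unpaired cysteines, altered glycosylation sites or an exposed Lys-Arg that Kex2 could cut. Any of these could give you a simple fix.

Screen variants by halo size and confirm by blot. If one round doesn't help, move to Pichia, and ask how much your collaborators need, since concentrated medium may cover their first assays.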